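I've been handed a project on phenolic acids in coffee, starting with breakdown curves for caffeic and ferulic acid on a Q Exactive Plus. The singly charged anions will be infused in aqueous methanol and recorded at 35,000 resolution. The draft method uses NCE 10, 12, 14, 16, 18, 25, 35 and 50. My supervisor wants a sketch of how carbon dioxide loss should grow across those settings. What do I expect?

My instinct is to draw a steady climb from the first point. That assumes that the smallest commands are carried out as faithfully as those in mid-range. If an instrument's output stops falling before its scale runs out, the graph acquires a shelf, which is easily mistaken for a property of the sample.

More than half of this draft could lie on such a shelf. I might read its end as the threshold for losing carbon dioxide, and have too few points left to describe the rise. On the related Q Exactive HF, lipid mediator curves often stay flat from NCE 10 to about 18. A lower bound on the applied energy would account for that, but hasn't been demonstrated. I have a different model and lighter ions, so I can only suspect a plateau, and can't borrow 18 as its edge.

I'll sketch a possibly flat start, of unknown length, followed by a rise. To settle it, I'll collect replicate scans of each acid at 10, 18 and 20. If 10 and 18 differ beyond scatter, the low settings stay. If they match, 12, 14 and 16 go, and if 20 matches as well, I'll step upward until the spectrum changes. Any plateau then keeps one interior point, with the freed settings placed about two units apart just above its edge. I'll fit from that edge upward and predict nothing beneath it.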